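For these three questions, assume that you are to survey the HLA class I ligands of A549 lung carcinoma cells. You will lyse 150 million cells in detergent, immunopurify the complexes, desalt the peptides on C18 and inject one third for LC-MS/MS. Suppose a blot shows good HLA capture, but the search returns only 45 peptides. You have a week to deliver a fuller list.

Most people would first harvest more cells.

Question 1. Why is that premature?

Polymers and detergents survive C18 desalting, coelute with peptides, suppress their ionization and compete for fragmentation. The remaining eluate could hold hundreds of identifiable ligands.

Question 2. How do you recover those identifications?

Use a hydrophilic interaction tip containing 10 µl polyhydroxyethyl aspartamide (PHEA). Rinse it with 100 µl each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate and water. Equilibrate twice with binding solvent. Redissolve the dried eluate in 10 µl of 200 mM ammonium formate, add 90 µl acetonitrile and apply it. Wash away contaminants with 100 µl binding solvent, and elute twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid.

Question 3. What should you expect, and how should you spend the week?

Heavily contaminated cell-line preparations yield roughly three times as many identifications with PHEA as with C18. Clean the remaining two thirds on PHEA today, and build your list from the rerun.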